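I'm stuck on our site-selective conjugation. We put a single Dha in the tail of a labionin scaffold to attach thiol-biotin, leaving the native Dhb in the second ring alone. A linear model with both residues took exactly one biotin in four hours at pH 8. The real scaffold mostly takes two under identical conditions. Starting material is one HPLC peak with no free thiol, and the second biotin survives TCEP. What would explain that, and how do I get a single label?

The second biotin is most likely adding to the native Dhb. It is a sluggish acceptor in a flexible peptide, but labionin formation can activate it enough to add thiol within hours at pH 8, which your linear model would miss. The ring probably distorts it toward the product's geometry. Suspect this especially if Dhb directly follows the central labionin residue, despite the neighboring quaternary carbon. Other ring positions need testing directly. Survival in TCEP fits a thioether and argues against a disulfide.

A less likely possibility is that the scaffold stopped at lanthionine, leaving an extra Dha where the labionin carbon bridge should have formed. That isomer has the same mass, has no free thiol and can run as one peak.

Try kinetic control first, since the tail Dha may still be the faster site. At pH 7 and room temperature, treat the real scaffold with your present thiol concentration and a fivefold lower one, sampling at 5, 15, 30, 60 and 240 minutes into formic acid. If the single adduct accumulates, stop at its maximum, purify by HPLC and recycle the starting material. Confirm by MS/MS that the label is on the tail, and remove excess thiol before neutralizing or concentrating so that addition cannot resume. If the double adduct appears from the outset, tuning is unlikely to give a clean product.

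To distinguish the causes, check a derivatized hydrolysate for labionin versus lanthionine by GC-MS or LC-MS, alongside the native scaffold, because MS/MS often cannot resolve sites within these rings. A quicker test, if you have authentic parent without the tail Dha, is to expose it to your original conditions. One addition, even if partial, implicates the native Dhb, while none suggests that your engineered version cyclized differently.

If Dhb competes too closely, you can try replacing it with alanine, or aminobutyric acid in a synthetic route. Substitution beside the central residue can make the synthetase stop at lanthionine and leave a new reactive Dha, so reconfirm labionin by hydrolysis and recheck activity. If the bridge is missing in your present construct, try moving the tail Dha further from the rings. Where Dhb must stay, I would switch to an azide handle and DBCO-biotin, or use NHS-biotin if you can arrange a single free amine.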